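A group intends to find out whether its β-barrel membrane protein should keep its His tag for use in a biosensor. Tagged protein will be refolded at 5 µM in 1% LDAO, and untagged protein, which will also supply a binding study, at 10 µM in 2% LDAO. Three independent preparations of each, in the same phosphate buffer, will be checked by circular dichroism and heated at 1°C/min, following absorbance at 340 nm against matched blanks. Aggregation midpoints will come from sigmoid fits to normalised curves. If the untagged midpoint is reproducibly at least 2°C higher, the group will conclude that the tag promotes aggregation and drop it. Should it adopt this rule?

LDAO is there to refold the barrel, but it also helps determine what happens when the barrel is heated. It coats exposed hydrophobic surfaces, can keep unfolded chains soluble, and affects the size of the aggregates that scatter at 340 nm. The untagged protein will have twice as much of it, so the comparison changes detergent and protein concentration together with the tag.

The equal detergent-to-protein ratio offers some reassurance. Both solutions are far above the critical micelle concentration, with roughly equal numbers of micelles per protein. Yet aggregation also depends on absolute concentrations. Doubling the protein increases encounters and would tend to lower the apparent midpoint, while going from about 44 to 87 mM LDAO may change micelle interactions, barrel stability and the solubility of unfolded material. It also doubles any peroxide carried in with the detergent. These effects need not cancel, and their net direction is uncertain, so the higher protein concentration does not make the rule safely conservative. A 2°C shift could plausibly arise with no contribution from the tag, or a real tag effect could be hidden.

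The shared phosphate buffer and heating rate remove buffer identity and scan speed as explanations. Matched blanks subtract scattering by the detergent, but cannot subtract its action on the protein. Circular dichroism guards against gross misfolding at the start without showing that the samples will aggregate alike. Normalising removes differences in amplitude while leaving shifts along the temperature axis, and three preparations would simply reproduce any bias from composition.

The group should not adopt the rule with these unmatched samples. It should refold a small portion of each untagged preparation at 5 µM in 1% LDAO, alongside the tagged protein, and keep the 10 µM material for the binding study. If the untagged midpoint is still reproducibly at least 2°C higher, dropping the tag is justified. Otherwise, this assay gives no reason under their threshold to remove it.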